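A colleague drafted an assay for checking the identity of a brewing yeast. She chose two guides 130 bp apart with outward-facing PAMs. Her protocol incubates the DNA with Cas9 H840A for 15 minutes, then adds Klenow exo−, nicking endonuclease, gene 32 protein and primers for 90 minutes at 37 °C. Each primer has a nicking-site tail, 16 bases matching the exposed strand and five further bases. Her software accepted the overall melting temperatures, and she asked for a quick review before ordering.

The guides and tails can stay, but both primers need longer 3′ ends. The software scored 21 target-binding bases, whereas probably only five will be available at the step that makes amplification exponential.

To see this, sketch the strand made from either primer and end it at the inner boundary of the other protospacer. Cas9 is thought to remain there and halt Klenow. Now align the second primer against your sketch. Its 16 flap-binding bases have no partner. Five base pairs will not hold at 37 °C, especially with gene 32 protein destabilizing them, so expect linear synthesis at best.

Revise each primer by continuing its complementarity inward until the portion beyond the protospacer, scored by itself with nearest-neighbor parameters, melts above 50 °C. That will probably turn the five bases into 15–25. Adjusting the flap-binding portion cannot repair the defect.

Repeat the sketch in both directions, and include a reaction without Cas9, which should give no specific product. Since the stalling explanation is indirect, she can check the length requirement by running her original pair alongside the revision.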